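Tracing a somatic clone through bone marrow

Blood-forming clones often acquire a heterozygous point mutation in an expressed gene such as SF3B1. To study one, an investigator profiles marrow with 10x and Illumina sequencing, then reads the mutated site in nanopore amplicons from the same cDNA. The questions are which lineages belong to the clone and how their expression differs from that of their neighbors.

The customary analysis takes consensuses of reads with valid cell barcodes, but it can report implausibly many mutant cells. Keep those permissive calls and build a strict set too, admitting a molecule only if Illumina recorded its barcode and UMI for the target gene. Assign lineages to the clone from strict calls. Since this sacrifices real molecules, return to permissive calls for expression comparisons, but only inside those lineages. Check unexpected strict positives in DNA before removing them, because supposedly negative lineages can be uncertain, as microglia are in cortical dysplasia.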